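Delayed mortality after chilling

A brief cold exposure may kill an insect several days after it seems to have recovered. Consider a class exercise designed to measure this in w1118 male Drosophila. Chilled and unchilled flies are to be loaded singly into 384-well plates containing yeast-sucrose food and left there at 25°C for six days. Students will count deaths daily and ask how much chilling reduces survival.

A hurried assessment might discount the later deaths as the result of leaving flies in one plate too long. That concern belongs to a different case. Canton-S and Oregon-R males housed individually in film-sealed 96-well plates do show poorer survival across four weeks if their plates are renewed weekly instead of every 2–3 days. This exercise uses w1118 males on yeast-sucrose food in 384-well plates, where good survival lasts through day ten at least. Six days is comfortably within that period.

The usual controlled comparison therefore applies. Assign males of equal age at random to chilling or sham handling, and intersperse the groups on each plate. Record the starting numbers, and inspect the wells at a fixed time daily. Recheck immobile flies, since a chilled fly may be comatose. On day six, divide the survivors in each group by its starting number, then subtract the chilled fraction from the control fraction.

The class should use one set of plates throughout and report that difference, with a confidence interval, as the effect of chilling.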